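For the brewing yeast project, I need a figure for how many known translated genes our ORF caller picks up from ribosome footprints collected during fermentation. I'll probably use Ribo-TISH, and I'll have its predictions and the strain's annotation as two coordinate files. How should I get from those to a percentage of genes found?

My matching has to account for length. In several bacteria, default Ribo-TISH with the best call per start often returns short nested fragments. Any-overlap scoring accepts them, and stop matching accepts the in-frame ones. I can't assume that yeast behaves likewise, so I'll check.

I'll score same-strand matches to coding regions at 1%, 70% and 90% reciprocal overlap, meaning that both gene and call must reach that fraction. If many genes vanish between 1% and 70%, I'll browse them for truncation. The percentage I quote will be the 70% one.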